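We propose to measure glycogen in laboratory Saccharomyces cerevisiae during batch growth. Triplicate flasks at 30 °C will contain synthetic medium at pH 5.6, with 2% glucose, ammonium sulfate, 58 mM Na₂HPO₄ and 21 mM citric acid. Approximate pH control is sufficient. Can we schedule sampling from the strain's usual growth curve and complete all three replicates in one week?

Your timetable assumes that nearly 80 mM buffer leaves growth alone, and an ingredient that plentiful can slow the process it is there to assist. At pH 7, less than half as much citrate-phosphate causes a long lag, for reasons still unknown. There I would ask for dilute buffer with 2.5 g/L each of ammonium sulfate and urea, since urea by itself can slow growth and drives pH up.

The delay, however, depends on pH, and you are working at 5.6. Between 4.6 and 5.6, this half-strength buffer does not harm growth, and it controls pH reasonably even with ammonium alone. Your samples should therefore fall in the intended growth phases. Keep the medium as written, take the sampling times from the usual curve, and run the three replicates that week.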